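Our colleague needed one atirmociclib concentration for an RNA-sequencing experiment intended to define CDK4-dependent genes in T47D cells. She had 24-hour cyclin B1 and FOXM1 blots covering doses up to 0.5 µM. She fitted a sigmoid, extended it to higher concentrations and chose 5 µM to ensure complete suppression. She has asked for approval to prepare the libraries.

Hold the libraries, because the extrapolated plateau may not exist. At 5 µM, atirmociclib may reach CDK2 or CDK1, leaving cells in G2/M and partly restoring these proteins despite blocked growth. That mechanism is unproven, but such a shift would distort the gene list. Compare the dose with the full CDK inhibition profile, then extend the blots in twofold steps, allowing the curve to turn upward. Measure DNA content and treat RB-deficient cells in parallel. Sequence at a lower dose that reduces RB phosphorylation, produces G1 arrest and largely spares the RB-deficient line.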